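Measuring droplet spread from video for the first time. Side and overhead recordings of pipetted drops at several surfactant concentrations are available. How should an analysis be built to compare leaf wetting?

Use the overhead wetted area at a fixed time after deposition as your main measure, with side-view contact angles as support. Compare drops of the same liquid volume and release height. Area is usually more reliable on leaves, where hairs, veins and curvature obscure the baseline needed for angles. Fiji is free and can handle both.

Work through a few clips by hand, including the lowest and highest concentrations, before automating these steps:

- Calibrate each view from a scale at the drop's distance from the camera. If none was filmed, the measured width of the pipette tip will do.
- Set time zero when the drop first touches the leaf, using the capture frame rate. Choose a comparison time that all clips reach before evaporation matters, such as 30 seconds.
- For overhead clips, take the difference from a dry-leaf frame, threshold, fill holes left by glare, and run Analyze Particles. If contrast is poor, trace the outline manually at a few fixed times.
- Convert area to equivalent circular diameter, then divide by the diameter of a sphere of the dispensed volume (2.12 mm for 5 µL). This gives the spread factor. Avoid dividing by the filmed drop diameter, because air bubbles can inflate pipetted surfactant drops, possibly more often at higher concentrations, making good spreaders score low.
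- For side clips, measure both contact angles with a plugin such as DropSnake and average them. Where the contact line is hidden, report height and width instead. Flag drops that look bubbly or oversized before landing, and check that your ranking holds without them.

Plot spread factor against time to show wetting speed, then plot the fixed-time value against concentration, including water if you have it. Better wetting means greater spread and lower angles, and a plateau at higher concentrations is normal. Above 90 degrees, the drop overhangs its contact patch, so take the contact diameter from the side view.

Treat the leaf as the replicate, ideally with at least five per concentration and three drops on each. Compare leaf means by ANOVA, with leaf as a block if each received several concentrations, and keep upper and lower surfaces separate.

Have the macro save each outline over its original frame, so you can quickly spot shadows or veins counted as liquid.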